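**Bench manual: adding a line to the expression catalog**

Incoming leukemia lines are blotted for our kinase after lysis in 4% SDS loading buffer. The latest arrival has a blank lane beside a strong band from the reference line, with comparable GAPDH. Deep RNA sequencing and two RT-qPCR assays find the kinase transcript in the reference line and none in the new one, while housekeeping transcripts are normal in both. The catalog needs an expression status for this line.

The ordinary reading applies here. Poor extraction becomes a suspect when plentiful message yields no band, and that mismatch warrants trying 300 mM NaCl in the SDS buffer. This line has no detectable message, so the RNA and protein results already agree.

1. **Review the RNA controls.** Normal housekeeping signals and successful detection in the reference line exclude a failed preparation or assay.
2. **Review the membrane.** The reference band should run at the expected size, showing that detection worked, and GAPDH should confirm comparable loading.
3. **Enter "transcript and protein undetectable under the conditions tested."** This wording respects the detection limits of both measurements.
4. **Attach the image and methods.** List the antibody, primers, medium and passage number, because expression can change with culture conditions.
5. **Continue with the routine lysis buffer.** There is no discrepancy for additional extraction or degradation experiments to explain, so the entry can be closed.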